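# Abcam ab195352 misses cytoplasmic METTL3 by immunofluorescence despite passing knockdown validation

When imaging METTL3 localization, it is natural to trust an antibody that passes knockdown validation and detects both nuclear and cytoplasmic protein on western blots. Abcam ab195352 does both, yet gives little or no cytoplasmic signal by immunofluorescence in cultured cells. Proteintech 15073-1-AP also passes knockdown validation and stains nuclei comparably, but detects the cytoplasmic pool too.

The discrepancy holds for endogenous METTL3, whether you are following its shift toward the cytoplasm after aspirin plus nicotinamide or WTAP depletion, or its shift into the nucleus after IL-6 treatment. When aspirin plus nicotinamide shifts Myc-tagged METTL3 into the cytoplasm, anti-Myc and 15073-1-AP both stain it there, while ab195352 misses it. Knockdown validation shows that a signal is specific, not that every pool is detected.

The cause isn't established. Binding partners or conformation may hide the epitope in the cytoplasm, although masking by fixation is also possible.

**What to do**

1. Use 15073-1-AP at 1:100 to localize METTL3 by immunofluorescence, and start with it in any new cell line.
2. Confirm localization by blotting nuclear and cytoplasmic fractions and, where possible, by staining Myc-tagged METTL3 with anti-Myc. Both reveal the pool that ab195352 staining misses.
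3. If you need a cytoplasmic positive control, treating MDA-MB-231 cells with 5 mM aspirin plus 3 mM nicotinamide for 24 hours works. It shifts wild-type METTL3, but not K177 mutants.
4. If you have only ab195352, measure distribution by fractionation and western blotting. It remains suitable for blotting either pool and for staining nuclear METTL3.

**How far this applies**

The failure occurs with ab195352 at 1:100 in cells fixed with 4% paraformaldehyde for 10 minutes and permeabilized with 0.5% Triton X-100 in PBS for 10 minutes. Whether it extends to tissue sections, primary cells or other species isn't established, so don't treat those as safe. Don't assume that a different fixative, permeabilization method, dilution or lot, or antigen retrieval, restores detection.

**Checking your system**

In a new system, stain control and METTL3-depleted cells, and count cytoplasmic signal as real only if it falls with knockdown. If the cytoplasm is blank, blot a clean cytoplasmic fraction, where a clear METTL3 band means that staining is missing the pool.

Never conclude from ab195352 staining that METTL3 is absent from the cytoplasm. To image where METTL3 is, use 15073-1-AP.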